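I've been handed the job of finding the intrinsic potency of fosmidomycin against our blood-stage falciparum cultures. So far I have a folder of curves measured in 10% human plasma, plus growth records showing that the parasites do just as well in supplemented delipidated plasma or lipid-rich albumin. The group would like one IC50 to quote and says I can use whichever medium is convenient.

My first thought was that any would do, but those growth records describe parasites making their own isoprenoids. Under fosmidomycin they fall back on borrowed prenols, probably geranylgeraniol, and a tenth-volume of plasma provides real protection. I should expect stripping it to reduce the IC50 about threefold.

That figure isn't firmly established, so I'll measure it in matched portions from each donor, run on the same day. After extraction I'll dialyze, then supplement the medium with 30 µM each of palmitate and oleate and 6 µM cholesterol. I'll put the middle well at a third of our old IC50, go four doublings each way, and check for plateaus. Then I'll average the logged whole-to-delipidated ratios.

Can I call the lower value intrinsic? I can't, because extraction may miss prenols and the red cells may contribute some. Albumin brings its own. To see potency without salvage, I'd want a prenol kinase knockout, tested at much lower doses and shown to ignore 5 µM geranylgeraniol. Meanwhile, I'll give the group a separate IC50 for each medium.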